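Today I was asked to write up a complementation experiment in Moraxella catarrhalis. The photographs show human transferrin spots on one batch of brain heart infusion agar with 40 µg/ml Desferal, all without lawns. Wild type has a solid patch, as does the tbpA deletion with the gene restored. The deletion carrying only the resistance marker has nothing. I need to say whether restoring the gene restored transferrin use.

Could the restored strain be growing without using its receptor? That happens when there is enough chelator to prevent a lawn but too little to stop other uptake routes at the spot. In that case the marker-only deletion would have grown as well. It stayed blank on the same agar while wild type grew well, so I can take these patches at face value. I'll report that restoring tbpA restored growth on transferrin, show the three strains together and state the medium and Desferal concentration. No further titration is needed.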